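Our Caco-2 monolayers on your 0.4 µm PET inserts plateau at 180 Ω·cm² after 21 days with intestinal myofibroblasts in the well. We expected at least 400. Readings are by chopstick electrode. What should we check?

First compare against Caco-2 alone, using the same passage, medium and inserts. Myofibroblasts can lower TEER, and 180 Ω·cm² can still represent an intact monolayer.

If only the co-cultures read low, the effect is probably biological, or crowded myofibroblasts are exhausting the medium. Seed fewer, feed both compartments every one to two days, or add them only after day 14.

If both read low, suspect the Caco-2 stock or its coverage, since TEER varies widely with source, passage and serum lot. Stain for ZO-1 and nuclei, looking for edge gaps, pipette scratches and multilayering. Then try a fresh vial at about 60,000 to 100,000 cells/cm² on collagen-coated inserts.

Rule out the measurement today, too. Subtract a cell-free blank before multiplying by membrane area, about 0.33 cm² for 24-well or 1.12 cm² for 12-well inserts. Keep volumes, electrode depth and temperature constant, and average three positions. Cooler cultures read higher, so check how your 400 benchmark was measured. A chamber electrode helps if readings scatter.

The deciding test is Lucifer yellow, at 100 µM apically for one to two hours. An apparent permeability below about 1 × 10⁻⁶ cm/s indicates a barrier suitable for most transport work, in which case carry on and set your own TEER threshold.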